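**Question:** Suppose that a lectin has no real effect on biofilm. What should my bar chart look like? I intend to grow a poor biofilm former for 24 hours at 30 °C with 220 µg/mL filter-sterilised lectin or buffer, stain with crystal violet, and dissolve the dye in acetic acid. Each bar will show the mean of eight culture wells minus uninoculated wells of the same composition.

**Best answer:** Contamination from the protein stock is the first thing many would suspect in such an assay, but filter sterilisation makes that unlikely.

Look at what "the same composition" promises. Those wells begin alike, but only one set spends a day with something alive in it. Organisms can alter the very material responsible for a background, so a reference incubated without them may end up carrying more of it than the sample does.

In your plate, that material is the lectin. It probably forms a stainable deposit on the plastic, and bacteria may break it down or crowd it out, although neither explanation has been tested. If your lectin retains little dye, or the same amount in both settings, expect equal bars. If it retains more in uninoculated wells, the lectin bar will fall short by that excess. With a poor biofilm former it could drop below zero, and an inactive protein would look powerfully inhibitory. Only your own plates can show which applies.

Added protein can stain sterile wells more heavily than whole cultures, so you can't assume that its background simply adds to the biofilm. Draw the four raw groups first. If uninoculated lectin wells clearly top the lectin cultures, they cannot represent the background there, and rounding negatives up to zero only hides that. For the final chart, subtract uninoculated buffer wells from both cultures, and put lectin-only staining in a separate interference panel. An inactive lectin should then give a bar level with the control, or higher by whatever background survives in culture.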